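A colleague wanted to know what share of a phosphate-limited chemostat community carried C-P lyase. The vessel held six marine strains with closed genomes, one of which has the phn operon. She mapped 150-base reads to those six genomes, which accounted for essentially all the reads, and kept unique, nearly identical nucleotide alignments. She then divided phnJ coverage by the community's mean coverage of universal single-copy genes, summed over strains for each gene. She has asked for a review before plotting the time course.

Her calculation is appropriate, and she can plot it.

A lone marker becomes unreliable when short reads from an unknown mixture are searched against a protein collection. Fragments of proteins with other functions may then be credited to the marker, and that background can swamp a rare pathway. In such surveys, several required subunits must agree before a prevalence is believable.

Here, every member of the community has a closed genome, and all six genomes were in the mapping reference. A read from a vaguely similar gene aligns to its true origin, while an ambiguous read is discarded. There is no appreciable pool of unidentified sequence to inflate phnJ. The carrier's genome also establishes that the rest of the operon accompanies it, so counting further subunits would merely measure the same strain again.

She should report the coverage ratio at each time point, multiplied by 100, with the usual counting uncertainty. The legend should describe it as the estimated percentage of cells carrying the pathway, since DNA abundance does not measure enzyme activity.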